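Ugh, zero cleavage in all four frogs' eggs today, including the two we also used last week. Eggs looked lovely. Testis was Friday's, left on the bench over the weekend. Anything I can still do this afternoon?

Yes, get fresh testis and squeeze again. A weekend on the bench almost certainly killed the sperm, and the females should keep laying for a few hours.

- Dissect a new male, or borrow refrigerated testis under a week old. Crush a scrap in water and check for swimming sperm.
- Squeeze into a dry dish, rub with testis, wait five minutes and flood with 0.1x MMR. Favour the two rested females. This morning's flooded eggs are past saving.
- Look for eggs turning dark side up by 30 minutes and cleaving at about 90. If neither happens, remake the MMR.

If they've stopped laying, induce rested females tonight. Keep the spare testis at 4 °C in 1x MMR with gentamicin.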